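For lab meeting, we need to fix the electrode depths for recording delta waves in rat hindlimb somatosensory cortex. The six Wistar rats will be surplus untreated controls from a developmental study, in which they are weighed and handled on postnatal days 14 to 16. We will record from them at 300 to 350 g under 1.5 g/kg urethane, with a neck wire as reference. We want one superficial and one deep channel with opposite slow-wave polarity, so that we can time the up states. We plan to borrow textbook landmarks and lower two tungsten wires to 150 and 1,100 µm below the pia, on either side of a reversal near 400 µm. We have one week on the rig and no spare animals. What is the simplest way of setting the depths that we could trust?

We are borrowing depths from standard adult rats, so we should ask whether anything makes ours different enough to put both wires on one side of the reversal.

Their history is the obvious candidate, since days 14 to 16 fall in a period of active cortical development. But they were untreated, and brief weighing and handling, even if it alters stress responses, is no plausible way of moving cortical layers by hundreds of micrometres. At 300 to 350 g, they should have ordinary adult cortex.

What about the recording itself? Urethane at 1.5 g/kg normally gives clear slow waves. It also allows spells of desynchronised activity, but those interrupt the waves without relocating their generators. The neck wire may pick up heartbeat or muscle activity, though it is too far from the cortex to contribute much slow-wave signal or to flip one channel.

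Then there is placement. Our upper wire has 400 − 150 = 250 µm of margin, and our lower one has 1,100 − 400 = 700 µm, which still leaves it within the cortex, around layer 5. That accommodates ordinary variation between animals. Tungsten wires can dimple the surface, but this generally leaves the tips shallower than intended, which the deep wire can afford. The upper wire might fail to penetrate or bruise the tissue, and we would see that as a weak signal straight away. None of this justifies spending our week, or one of our six rats, on mapping a depth profile.

So let's use 150 and 1,100 µm below the pia as planned. We can expect up states to be negative at depth and positive superficially, with high confidence in the polarity and less in the superficial amplitude. Our only precaution is to confirm that the two live traces oppose each other during slow waves before we start each recording, while a wire can still be adjusted.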